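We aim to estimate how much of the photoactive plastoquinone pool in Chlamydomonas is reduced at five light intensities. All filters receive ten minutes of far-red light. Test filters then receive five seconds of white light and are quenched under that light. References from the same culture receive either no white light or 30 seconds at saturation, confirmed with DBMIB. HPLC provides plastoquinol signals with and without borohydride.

Rejecting the usual normalization here would needlessly discard a suitable calibration. Samples can exceed a brief saturating reference when illumination lasts minutes, probably because stored plastoquinone has time to exchange. Our exposures last five seconds, less than the reference itself, so they probe the same rapidly accessible pool.

We will therefore scale as usual. F is the untreated signal divided by the borohydride-treated signal, and photoactive pool reduction is 100 × (F − F_ox)/(F_red − F_ox), using the far-red and saturated references. We will report both quantities against intensity, with reference uncertainty propagated.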